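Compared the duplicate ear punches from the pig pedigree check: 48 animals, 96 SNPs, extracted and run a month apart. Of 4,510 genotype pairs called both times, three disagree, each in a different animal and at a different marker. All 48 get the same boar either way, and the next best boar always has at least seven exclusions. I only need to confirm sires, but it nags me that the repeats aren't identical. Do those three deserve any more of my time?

No, you can go ahead and confirm the sires. Three disagreements in 4,510 is 99.93% concordance, which is very good for independent extractions and runs, and perfect agreement isn't expected over that many calls. They're also scattered across animals and markers, so nothing points to a bad sample or assay.

A single wrong call can shift a boar's exclusion count by only one, and your runners-up have at least seven. Set those three genotypes to missing and quote the concordance in your report.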